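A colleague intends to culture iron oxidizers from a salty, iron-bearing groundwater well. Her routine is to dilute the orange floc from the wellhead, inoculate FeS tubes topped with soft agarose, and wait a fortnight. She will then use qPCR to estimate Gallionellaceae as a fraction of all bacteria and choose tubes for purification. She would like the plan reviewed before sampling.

I would change the tubes. With spring mats rich in Gallionellaceae, soft agarose leaves them under a tenth of bacterial 16S copies, whereas liquid above an FeS-free shelf makes them strongly dominant at high dilution. The benefit appears to carry over to saline groundwater.

Set the FeS plug on one side of a plain agarose base, leaving the remainder exposed, and cover it with liquid matched to the well's chemistry. Identify eventual isolates, since the commonest lineage can be missed. Make shelf tubes the starting design, inoculated at 10^-4 to 10^-6.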